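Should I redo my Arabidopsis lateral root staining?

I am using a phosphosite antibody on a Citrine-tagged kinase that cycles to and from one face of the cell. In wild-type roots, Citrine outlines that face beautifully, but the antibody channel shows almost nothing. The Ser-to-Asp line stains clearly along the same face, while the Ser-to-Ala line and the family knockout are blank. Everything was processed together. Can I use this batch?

Most people would add more antibody, but your pattern may be correct. Wild type may be phosphorylated only transiently as it leaves the membrane, whereas a recognized Asp substitution is an epitope no phosphatase can erase. Its staining suggests that the antibody got in.

Keep the batch while you check. Blot all variants beside phosphatase-treated wild type to confirm selective recognition. Then compare roots with and without brefeldin A (10 µM, 30 minutes), provided it traps your kinase. Internal staining that overlaps Citrine in treated wild type, without a matching gain in treated Ala or knockout roots, supports accepting it.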